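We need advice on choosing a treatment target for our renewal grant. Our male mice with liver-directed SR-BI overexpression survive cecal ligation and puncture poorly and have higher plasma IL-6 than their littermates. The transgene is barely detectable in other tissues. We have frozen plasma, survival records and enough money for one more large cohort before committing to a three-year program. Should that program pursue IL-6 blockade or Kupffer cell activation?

Choosing either now could commit you to studying a consequence of adrenal insufficiency. High hepatic SR-BI can strip the adrenal cortex of nearly all stored lipid before surgery, without appreciable local transgene expression. The resulting weak corticosterone response could increase both inflammation and mortality.

First compare corticosterone between genotypes in your septic plasma, matching collection times. Examine resting and septic adrenals with Oil Red O as well.

Then spend the cohort on four randomized arms, giving overexpressers and littermates either steroids or vehicle. Use 1.6 mg/kg 6α-methylprednisolone with 40 µg/kg fludrocortisone acetate subcutaneously just after surgery, then half doses on each of the next four days. Base your decision on the treatment effect within each genotype. The genotype gap can disappear simply because steroids make littermates sicker.

If overexpressers benefit and both adrenal measurements are low, build the grant around that contribution and whichever immune differences persist after replacement. If they do not benefit, your immune candidates become more reasonable. Evidence across lines is sparse, so let your own animals decide.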